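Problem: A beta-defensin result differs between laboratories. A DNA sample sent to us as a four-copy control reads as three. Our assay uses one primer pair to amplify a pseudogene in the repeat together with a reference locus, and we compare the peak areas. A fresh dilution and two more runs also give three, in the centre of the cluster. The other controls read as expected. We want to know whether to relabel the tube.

Possible cause: One copy may carry a primer-site variant that prevents amplification, a particular risk in pseudogenes. It would vanish from every run, leaving a perfectly clustered result one too low, so reruns cannot decide this.

Action: Leave the label and record "3 detected, 4 not excluded". Measure several functional-gene sites by multiplex ligation-dependent probe amplification, or use about three ratio assays with non-overlapping primers and different references. If they agree on three, accept three. If they give four, amplify from outside your primer sites, then clone and sequence to find the variant.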